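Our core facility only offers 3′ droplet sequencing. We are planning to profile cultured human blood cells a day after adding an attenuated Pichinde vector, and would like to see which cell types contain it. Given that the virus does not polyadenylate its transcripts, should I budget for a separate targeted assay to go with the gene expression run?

First add the vector's four viral genes and transgene to your alignment reference, or any captured reads will go uncounted. Oligo-dT can detect this untailed RNA: GEM-X 5′ chemistry finds it in roughly a third of monocytes in enriched cultures. Your 3′ kit needs its own check.

Run it unmodified on exposed and mock cells, inspect empty droplets for background, and compare each cell type's positive fraction with viral-protein flow cytometry. RNA alone does not prove productive infection. Fund the targeted assay only if sequencing still finds far fewer positives after you increase depth.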